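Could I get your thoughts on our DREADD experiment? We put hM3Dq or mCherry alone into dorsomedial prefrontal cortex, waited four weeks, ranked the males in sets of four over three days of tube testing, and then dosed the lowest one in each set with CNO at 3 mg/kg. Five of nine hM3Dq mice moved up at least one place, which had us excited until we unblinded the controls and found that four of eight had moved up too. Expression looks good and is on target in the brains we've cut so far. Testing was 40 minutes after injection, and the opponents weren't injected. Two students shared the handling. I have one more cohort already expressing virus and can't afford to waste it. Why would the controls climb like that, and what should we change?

Most likely the baseline ranks weren't stable. Three days is short, and a mouse placed last by chance can only move up. These data neither show nor exclude a DREADD effect.

1. Check the baseline first. If the climbers had won some earlier bouts, or untreated opponents also swapped places, ranks were probably still drifting. Do the sets live together? If not, tube bouts alone may not establish ranks. Cohouse them for at least two weeks, watching for fighting, as expression will last. If they must live apart, first give each pair a supervised resident-intruder encounter in each male's home cage, 30 to 60 minutes each, over about six days. This may not work in every lab, so check over a week of tube tests that winners repeat above chance. Either way, require an identical order for four consecutive days.
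2. Injection or handling could have changed the bouts, since only one contestant was injected. Split the results by student, then use one blinded handler per set, habituate everyone to saline injections, and give opponents saline on test days.
3. CNO could be acting through conversion to clozapine. Suspect this if stable mCherry mice climb after CNO but not saline. Use 1 mg/kg, with deschloroclozapine at 0.1 mg/kg as a fallback.

Try the revised procedure on any surviving controls or spare cages first. Then give both virus groups saline and agonist in counterbalanced order, several days apart and only once ranks are stable again. Retest at 24 and 48 hours, because wins can carry over. Film pushes, resistance and retreats, which tell you more than rank alone at these numbers, and confirm activation with c-Fos after a final dose.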